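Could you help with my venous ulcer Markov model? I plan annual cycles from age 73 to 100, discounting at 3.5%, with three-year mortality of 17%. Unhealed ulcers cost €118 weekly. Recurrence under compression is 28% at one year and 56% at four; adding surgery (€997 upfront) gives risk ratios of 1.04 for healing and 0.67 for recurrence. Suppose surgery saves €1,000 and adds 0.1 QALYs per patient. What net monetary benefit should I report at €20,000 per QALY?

The direct calculation is (0.1 × €20,000) + €1,000 = €3,000, taking both figures as discounted lifetime differences, with the saving already net of surgery.

Could discounting reverse this, since you pay now and benefit later? Your figures imply about €2,000 of later savings against the €997 operation, so those savings would have to halve before surgery cost more. Recurrences cluster early, and mortality of about 6% a year already limits the weight of distant years. Moving to 5% or 6% would trim the benefits by roughly 10–20%, leaving surgery cheaper and more effective.

The result holds, so report an incremental net monetary benefit of €3,000 per patient in favour of surgery.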